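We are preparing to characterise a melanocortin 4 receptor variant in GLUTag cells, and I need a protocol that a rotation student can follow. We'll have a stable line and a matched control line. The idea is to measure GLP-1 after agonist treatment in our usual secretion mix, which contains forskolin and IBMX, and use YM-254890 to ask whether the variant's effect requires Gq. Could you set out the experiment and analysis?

The main change is to your secretion mix. YM-254890 reduces forskolin/IBMX-stimulated GLP-1 release from GLUTag cells whether or not they carry your receptor, even at 100 nM. Your student could easily attribute that loss to the variant. Use 300 nM phorbol 12-myristate 13-acetate (PMA), which gives about four times basal release and is not detectably affected by YM.

Begin by titrating YM against agonist-evoked calcium flux. Keep the lowest concentration that achieves maximal inhibition, provided the cells still give a calcium response to 15 mM KCl.

For secretion, a workable schedule is 15 minutes with 100 nM YM or vehicle, followed by two hours of stimulation in 1 mM glucose. Give each line no stimulus, PMA alone, or PMA with agonist. With both pretreatments, that makes twelve conditions.

Before interpreting anything, have the student confirm that YM leaves PMA-only release intact and that the variant has a detectable effect in vehicle. The latter is not guaranteed, because PMA can reveal receptors less well. It also activates protein kinase C downstream of Gq and so might bypass the pathway. Its capacity to show a Gq-dependent effect has not been established.

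If the variant's effect is missing, repeat with 50 mM KCl as the stimulus. It appears largely to escape suppression, on limited evidence, and you'll have to check whether it reveals the receptor.

For analysis, set stimulus-only secretion to 100% separately in the vehicle and YM groups, express the agonist wells against it, and plot raw concentrations alongside. You can analyse forskolin/IBMX wells (10 µM each) this way too, but treat any conclusion based only on them as provisional.

Base your decision on the stimulus that passes both checks. Report Gq involvement as supported if YM reduces the effect. If a clear effect stays the same, report that it doesn't require Gq, mentioning that PMA could mask an additional contribution.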